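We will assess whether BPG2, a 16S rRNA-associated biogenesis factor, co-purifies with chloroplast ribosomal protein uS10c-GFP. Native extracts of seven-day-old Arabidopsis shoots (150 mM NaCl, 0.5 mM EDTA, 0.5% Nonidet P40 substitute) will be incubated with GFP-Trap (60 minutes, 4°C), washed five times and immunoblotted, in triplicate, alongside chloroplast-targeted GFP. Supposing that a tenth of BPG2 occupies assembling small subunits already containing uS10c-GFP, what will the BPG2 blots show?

The blots should show a BPG2 band in the uS10c-GFP eluate in all three replicates, with little or none in the chloroplast-targeted GFP eluate and comparable BPG2 in both inputs. Most BPG2 will stay in the unbound fraction.

Only a tenth of BPG2 is on tagged particles, so recovery will be at most about 10% of input, and probably a few percent after incomplete capture and washing. That should be detectable in a concentrated eluate, although depletion from the unbound fraction will be too slight to see. A short, cold incubation in moderate salt and mild detergent should preserve enough of the association.

The two proteins could be held together by 16S rRNA without touching each other. That would matter for a claim of direct binding, but our question is whether they co-purify, and sharing an assembling subunit is exactly the association we hope to detect. We will therefore read reproducible enrichment over the GFP control as evidence that BPG2 associates with uS10c-containing particles.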